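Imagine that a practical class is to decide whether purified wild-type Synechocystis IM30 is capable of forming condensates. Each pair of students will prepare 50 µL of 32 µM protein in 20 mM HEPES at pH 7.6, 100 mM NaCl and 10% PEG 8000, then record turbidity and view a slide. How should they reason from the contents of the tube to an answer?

A quick "no" would mistake the behaviour of assembled IM30 for a limit of the protein itself. The students start with barrels, and that state produces aggregates under crowding. Disassembled IM30 produces droplets, so a fair test must also change the assembly state. A final 3 M urea does this while preserving the hairpin core. Since both products scatter light, shape must decide, viewed by differential interference contrast at fifteen minutes. Urea has other effects, so assembly-defective IM30* without urea supplies the cross-check. Have each pair add both samples before answering.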